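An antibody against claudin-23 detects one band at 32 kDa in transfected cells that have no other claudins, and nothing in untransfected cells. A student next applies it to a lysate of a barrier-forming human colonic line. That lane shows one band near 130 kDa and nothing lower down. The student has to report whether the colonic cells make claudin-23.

**Does the missing 32 kDa band show that the protein is absent?** No. Transfected cells demonstrate antibody recognition, but native claudins may migrate much higher because some assemblies survive SDS.

**How should the student identify the right band?** The student should image whole lanes from equally differentiated colonic cells given a non-silencing control or either of two independent knockdowns, and accept bands that both knockdowns reduce.

**If the high band fades, is it a tetramer?** Possibly, since 130/32 is about four. It is consistent with an SDS-stable oligomer, but size cannot establish composition.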